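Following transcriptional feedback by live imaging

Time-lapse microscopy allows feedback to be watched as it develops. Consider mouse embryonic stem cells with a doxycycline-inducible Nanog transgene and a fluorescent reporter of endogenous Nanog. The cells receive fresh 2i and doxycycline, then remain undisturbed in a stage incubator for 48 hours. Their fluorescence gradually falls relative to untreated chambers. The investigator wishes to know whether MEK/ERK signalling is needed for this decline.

Above all, film cells in serum/LIF with 1 µM PD0325901 (PD) as the sole inhibitor. This keeps phosphorylated ERK (pERK) suppressed for a day. Because 2i also contains 3 µM CHIR99021 (CHIR), it allows pERK to recover from roughly 8 hours after feeding, whether or not NANOG is induced. Most of a two-day film in 2i therefore shows cells with active ERK. Autorepression continues in that medium but is lost with PD alone.

Begin by adapting cultures for at least two passages to serum/LIF with no inhibitor, PD, CHIR, or both. Retain serum-free 2i if it is your routine medium.

Next, feed parallel dishes on the imaging schedule and blot pERK and total ERK at 1, 4, 8, 12, 16, 24, 36 and 48 hours. Load the PD and 2i lysates on one membrane. Where pERK recovers, vary each inhibitor with the other held constant to find doses that maintain suppression.

Image induced and uninduced chambers in every medium, since the media themselves shift NANOG levels. From background-subtracted median intensities in three or more biological replicates, calculate repression as 1 − (induced/uninduced). Verify induction in each medium, as weak inducers and Nanog-low cells repress poorly regardless of treatment.

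Dependence is indicated when repression vanishes under continuous suppression and remains where pERK recovers. Confirm this without CHIR, using the FGF receptor inhibitor SU5402 at 2 µM or cells lacking Fgf4 or Fgfr2. A claim of independence requires repression to survive with pERK demonstrably suppressed for the entire film.

How CHIR raises pERK is unknown, and the role of residual ERK in 2i is inferred. It can be tested by retaining CHIR, adding an ERK inhibitor and looking for loss of repression. The timings derive from one cell background and laboratories differ in their findings, so establish the time course in your own line.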